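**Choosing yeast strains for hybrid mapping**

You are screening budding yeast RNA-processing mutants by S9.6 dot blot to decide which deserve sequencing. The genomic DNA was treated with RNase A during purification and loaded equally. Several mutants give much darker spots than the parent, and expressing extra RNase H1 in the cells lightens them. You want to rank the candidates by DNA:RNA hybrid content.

**Likely difficulty.** Ranking by darkness may select the strains richest in double-stranded RNA. This material can withstand RNase A, binds S9.6 and is known to interfere with yeast hybrid mapping. Lightening by RNase H1 expression cannot identify the signal, because relieving R-loops in living cells may reduce structured RNA as well.

**Remedy.** Reblot every strain, including the parent, as follows.

1. Dispense duplicate 300 ng samples into RNase III buffer.
2. Put about 2 units of RNase III in each, and supplement one with RNase H.
3. Hold at 37°C for three hours, extract with phenol/chloroform and ethanol-precipitate.
4. Apply half of each sample to the same membrane and probe.
5. Rank strains by the intensity lost between the RNase III spot and its two-enzyme partner. Treat close values as ties, since the blot is semiquantitative.

**If the two-enzyme spot stays dark.** Use more enzyme or a longer incubation, and never score the residue as hybrid.

**If you need the extent of contamination.** It cannot be predicted for your mutants. Compare a mock digest with the RNase III spot for each one.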